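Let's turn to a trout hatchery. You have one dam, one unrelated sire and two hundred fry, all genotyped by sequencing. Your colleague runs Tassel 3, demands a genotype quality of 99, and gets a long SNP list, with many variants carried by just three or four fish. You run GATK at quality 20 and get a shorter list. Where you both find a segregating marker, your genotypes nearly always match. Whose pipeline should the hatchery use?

Three or four fish out of two hundred should bother you. If a parent carries an allele, about half the fry or more inherit it. Those rare variants are mostly false heterozygotes at monomorphic sites, and your comparison of shared markers never looked there. Nor does 99 protect you. At these settings Tassel 3 can invent some thirty times as many SNPs as GATK. That figure rests on little evidence and old software, so do your own count.

Take every site called in at least 80% of the fish. Divide heterozygotes by called fish to get Ho, and minor allele copies by twice the called fish to get MAF.

If Ho is below 0.2, the cross is AA×AA, and every minor-allele call is wrong. Above 0.8 it is AA×aa, so count homozygous fry and heterozygous parents. In between lie your mappable sites. With MAF up to 0.37, count minor-allele homozygotes and parents contradicting AA×Aa. With higher MAF, count homozygous parents.

Now vary the quality cutoff. At equal numbers of mappable calls, compare monomorphic errors and mappable errors separately, and choose on that basis.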